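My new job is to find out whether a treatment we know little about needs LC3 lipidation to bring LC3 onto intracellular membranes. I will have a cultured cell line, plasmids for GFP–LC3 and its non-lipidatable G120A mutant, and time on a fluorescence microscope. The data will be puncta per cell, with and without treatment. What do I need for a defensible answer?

The usual approach reads diffuse G120A in wild-type cells as proof of dependence, but that can miss recruitment. With poliovirus, dengue or Zika in HeLa cells, the mutant hardly forms puncta in the wild type, yet both reporters form them in ATG5 knockouts, which cannot lipidate LC3.

That isn't established for my treatment, so I'll begin by extracting treated and untreated wild-type cells with saponin and blotting what remains for endogenous LC3 and a membrane loading control. More retained LC3-I would make me distrust a diffuse mutant. A rise in LC3-II alone would fit dependence, though I'd still need a knockout to call it a requirement.

For that claim, I'll express each reporter at matched levels in parental cells and an ATG5 knockout that lacks LC3-II even after chloroquine. I'll subtract each group's untreated count and co-stain for p62 and the target membrane to spot aggregates. If both reporters reach that membrane in knockouts, I'll report lipidation as dispensable there. If the membranes still form but only parental GFP–LC3 responds, I'll report support for a requirement.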